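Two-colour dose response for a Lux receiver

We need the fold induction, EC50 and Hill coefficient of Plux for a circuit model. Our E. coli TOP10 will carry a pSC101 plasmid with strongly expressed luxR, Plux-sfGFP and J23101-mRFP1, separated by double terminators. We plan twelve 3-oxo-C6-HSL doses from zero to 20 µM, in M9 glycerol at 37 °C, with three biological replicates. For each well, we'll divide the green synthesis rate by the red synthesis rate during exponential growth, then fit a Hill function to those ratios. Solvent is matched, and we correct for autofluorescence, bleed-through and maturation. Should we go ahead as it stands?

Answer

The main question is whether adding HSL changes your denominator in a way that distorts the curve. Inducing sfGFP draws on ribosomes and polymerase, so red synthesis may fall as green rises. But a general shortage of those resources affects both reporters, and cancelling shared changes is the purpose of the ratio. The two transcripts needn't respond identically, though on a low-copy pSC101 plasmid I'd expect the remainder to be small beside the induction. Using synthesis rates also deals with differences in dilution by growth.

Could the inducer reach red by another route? Your double terminators address readthrough, but that leaves LuxR itself, strongly expressed and given up to 20 µM ligand. Anything it did specifically to J23101 would pass straight into the ratio and be credited to Plux. You couldn't predict such an effect from the promoter's design, and it is known only because it has turned up in experiments: J23101 can be repressed when LuxR and HSL are both present, by severalfold around your top dose and less at lower ones. The observations are few and unexplained, and healthy growth doesn't exclude it.

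I therefore wouldn't fit the per-well ratios, which risk exaggerating fold induction and shifting the EC50 and Hill coefficient. Collect the data as planned, and fit green synthesis per OD, scaled at every dose to red synthesis per OD from the wells without HSL. To see how much your reference moves, look at red per OD across the doses. A decline there is the error that the ratio would have carried into your model.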